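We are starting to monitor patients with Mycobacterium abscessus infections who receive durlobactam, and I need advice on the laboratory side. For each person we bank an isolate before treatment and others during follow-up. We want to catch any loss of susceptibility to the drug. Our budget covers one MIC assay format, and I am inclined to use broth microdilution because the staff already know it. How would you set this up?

Spend that budget on agar dilution. Acquired durlobactam resistance, particularly from PonA1 loss, can push agar MICs up more than sixteenfold while broth MICs stay within one dilution, so your monitoring could miss it entirely.

Run baseline, follow-up and reference isolates together on 7H10 with twofold steps from about 1 to at least 128 mg/L. Spot 15 µL at OD600 0.05 and read after five days. Flag rises of fourfold or more over baseline that repeat independently. This is a working cutoff based on laboratory strains, and its clinical significance remains unknown.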